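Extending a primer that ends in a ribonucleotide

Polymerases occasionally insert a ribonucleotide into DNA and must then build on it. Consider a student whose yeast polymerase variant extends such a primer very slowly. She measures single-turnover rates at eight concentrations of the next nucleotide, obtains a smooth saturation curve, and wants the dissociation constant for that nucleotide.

Her curve supplies a Km. Even with slow chemistry and rapid release, this midpoint can exceed the net Kd severalfold or more, possibly because a second nucleotide binds weakly and hastens incorporation. The evidence is narrow, so she should test her own enzyme. She blocks chemistry with a dideoxy primer and titrates a conformational fluorescence signal, beginning well below the midpoint. Because that block changes the very sugar she is studying, she also measures stopped-flow binding with the real primer. She then fits binding and product data together, reporting Kd and Km separately.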